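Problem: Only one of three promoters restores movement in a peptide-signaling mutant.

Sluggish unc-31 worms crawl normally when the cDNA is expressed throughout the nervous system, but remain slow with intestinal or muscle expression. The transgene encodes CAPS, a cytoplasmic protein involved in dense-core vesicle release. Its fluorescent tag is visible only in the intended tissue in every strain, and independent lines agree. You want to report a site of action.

Solution: Report that UNC-31 acts in neurons to support locomotion. Rescue becomes harder to place when the restored protein can itself be secreted. Convertases, for example, sometimes work from tissues without detectable substrates, although labs' findings differ and you should check such enzymes by tissue-specific removal. CAPS is cytoplasmic, so it remains in the expressing cell even though the peptides it helps release travel. The standard interpretation therefore holds. Show each line's speed beside non-transgenic siblings and wild type, include the expression images, and state that neuronal expression suffices.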